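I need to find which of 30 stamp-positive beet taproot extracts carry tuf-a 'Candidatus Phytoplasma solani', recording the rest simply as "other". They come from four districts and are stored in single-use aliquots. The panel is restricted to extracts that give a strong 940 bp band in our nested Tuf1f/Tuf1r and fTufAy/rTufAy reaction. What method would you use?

Repeated thawing is no concern with single-use aliquots.

Following detection with a separate typing test causes trouble when that test misses positives or confuses classes that you need apart. In unselected beets, the standard tuf primers inexplicably miss up to about half, calling for the fusAF1/tufBR1 and fusAF2/tufBR1 rescue, and tuf-d needs TaiI. But your panel consists of extracts in which the standard primers work, and tuf-b and tuf-d both belong under "other".

Go ahead with your usual nested PCR. Digest with HpaII at 37°C, resolve on 8% polyacrylamide beside tuf-a and tuf-b references, and record which extracts show the tuf-a pattern.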